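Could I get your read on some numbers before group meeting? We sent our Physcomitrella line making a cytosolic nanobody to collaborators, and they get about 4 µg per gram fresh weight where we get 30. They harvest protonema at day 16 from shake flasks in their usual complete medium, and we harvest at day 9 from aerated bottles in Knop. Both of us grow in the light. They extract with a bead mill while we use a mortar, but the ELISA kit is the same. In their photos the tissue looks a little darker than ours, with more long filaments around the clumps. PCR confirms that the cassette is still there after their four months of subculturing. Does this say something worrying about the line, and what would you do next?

I wouldn't worry about the line yet. My best bet is their medium combined with the later harvest, so first ask whether it contains sugar, as complete media often do. With the actin5 promoter, 1% glucose or sucrose can remove most of the product over two to three weeks, even in the light. That is less certain for other promoters or less sugar. Darker clumps with long filaments fit sugar-induced caulonema, identifiable by oblique cross walls and sparse chloroplasts, though caulonema itself doesn't mean low yield. The likely fix is sugar-free Knop, with weekly blending and your day 9 harvest.

Extraction comes second, since a bead mill can heat samples or leave filaments unbroken. Swap frozen tissue and extract it both ways, running everything on one ELISA plate at two dilutions and normalising to soluble protein as well as fresh weight. If the gap follows the method, they should mill frozen in short bursts, using your buffer.

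Meanwhile, have them grow freshly blended tissue in Knop and in their medium with and without any sugar it contains, sampling at days 9 and 16, alongside a fresh culture from you. That separates age, medium and stock. Only if their stock stays low in sugar-free Knop would I suspect silencing or copy loss, neither of which ordinary PCR excludes, and then I'd replace it with yours.

For group meeting, I'd say that the sevenfold gap probably reflects culture conditions, with sugar the first thing to check, and that a tissue swap and time course will test it.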